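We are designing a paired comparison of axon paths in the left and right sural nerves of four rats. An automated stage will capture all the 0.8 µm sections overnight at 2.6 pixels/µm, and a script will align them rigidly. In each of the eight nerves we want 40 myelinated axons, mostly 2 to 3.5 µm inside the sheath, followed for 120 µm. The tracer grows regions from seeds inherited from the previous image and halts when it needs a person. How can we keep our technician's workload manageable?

Give the tracer every 0.8 µm section from all eight nerves. Thinning the stacks is tempting when there are so many, but for these axons it adds work. Halts become so much more frequent per image that the total rises by about a third with half the images, and by nearly half with a third of them. Organize the rest of the job as follows.

1. Verify the calibre in one section per nerve. Measure the interior of each axon, leaving out the sheath. If areas are reported in pixels, divide by 6.76 to get µm², then use d = 2√(area/π). Most should lie below about 4 µm, or 12.57 µm². There is no sharp boundary there, but smaller fibres cause the most halts and lose the most from wider spacing.

2. Build each stack in cutting order, align it, and seed your 40 axons in the first image. Covering 120 µm will take 150 steps.

3. Put the corrections on the calendar. Even a complete stack halts about once per axon in twenty images. That comes to around 300 halts per nerve and 2,400 for the project. With alternate sections, your technician would face something like 3,200.

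4. Set aside a separate session for checking. A trace may slip onto a neighbouring axon, or fill a pale space between sheaths, and carry on without halting. Page through each path and repair these errors before comparing left with right.

5. Weigh the imaging cost. Halving the image count with a 1.6 µm spacing is a reasonable compromise when acquiring the pictures is the larger burden. Your stage works overnight and a script does the alignment, so that saving would do little for your technician.

Keep all eight stacks complete, and schedule about 300 corrections and a visual review for each.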